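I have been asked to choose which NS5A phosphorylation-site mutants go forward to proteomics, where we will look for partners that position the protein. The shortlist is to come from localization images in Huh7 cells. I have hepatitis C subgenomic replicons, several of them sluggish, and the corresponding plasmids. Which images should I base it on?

Plasmids alone could waste my slots, since some NS5A mutants cluster there but not in replicons. Labs disagree on these patterns, so I'll recheck plasmid hits and misses during replication.

Could sluggishness itself move NS5A? It isn't enough in at least one isolate, where S225A clusters and equally feeble P315A doesn't. I need that kind of comparison: each candidate replicon beside wild type and two mutants from another region, matched for RNA and protein on imaging day, scored blind. I'll shortlist candidates that move when their controls don't.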